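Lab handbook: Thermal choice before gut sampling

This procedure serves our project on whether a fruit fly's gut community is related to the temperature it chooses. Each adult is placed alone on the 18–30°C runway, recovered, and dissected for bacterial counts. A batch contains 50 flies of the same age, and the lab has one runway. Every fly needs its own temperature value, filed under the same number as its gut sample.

1. Leave each fly undisturbed for three minutes. Single flies settle that quickly, and waiting 10–20 minutes changes little.
2. Record the temperature at its position once. A resting place needs no tracking.
3. Run 25 flies in the same two-hour slot on each of two afternoons. Longer trials would stretch sessions across the day, and later flies prefer more warmth.
4. On a new runway or with sluggish stocks, first compare 3, 10 and 20 minutes, using about a dozen flies each. The timing rests on limited evidence, so extend it if drift would affect your conclusions.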